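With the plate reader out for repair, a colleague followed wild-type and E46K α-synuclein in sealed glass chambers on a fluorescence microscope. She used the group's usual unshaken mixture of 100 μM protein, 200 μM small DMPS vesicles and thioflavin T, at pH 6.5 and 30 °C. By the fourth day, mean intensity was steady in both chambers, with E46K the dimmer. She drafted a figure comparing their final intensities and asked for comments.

This figure could put the proteins in the wrong order. On DMPS, E46K can pause between successive rises, climb again after roughly 300 h, and outshine wild type 50-fold or more. Repeat the imaging for no less than 400 h, leaving room to continue to 600 h. Choose one exposure that holds the wild-type plateau under 1% of the camera's range, so that later growth is not clipped. Examine companion samples by circular dichroism and electron microscopy every 200 h, since steady intensity can conceal changing structure.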